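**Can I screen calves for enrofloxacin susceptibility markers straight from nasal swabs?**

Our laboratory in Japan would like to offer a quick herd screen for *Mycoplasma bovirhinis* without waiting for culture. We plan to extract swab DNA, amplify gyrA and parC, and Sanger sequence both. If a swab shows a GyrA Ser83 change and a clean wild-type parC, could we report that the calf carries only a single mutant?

**Best answer**

No. Among cultured Japanese isolates of this species, those two targets miss about half of the double mutants. Most isolates carry a divergent homolog called parC′, and often it alone has the Ser80 change. Combined with altered GyrA Ser83, that change goes with high enrofloxacin MICs. Your clean trace tells you only about the copy your primers amplified.

Assume the same gap applies to your swabs, and give gyrA, parC and parC′ each their own specific PCR and sequencing reaction. Look for a GyrA Ser83 change plus a Ser80 change in either ParC or ParC′, using *E. coli* numbering.

That rule comes from cloned isolates, and how well it performs directly on clinical material is unsettled. A swab can contain two different single mutants that together read as a double mutant.

I would therefore use the three-target swab result as a provisional screen and start a culture from the same sample. Clone the organism, type all three targets, and issue the final prediction of low enrofloxacin susceptibility when one clone carries both changes.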